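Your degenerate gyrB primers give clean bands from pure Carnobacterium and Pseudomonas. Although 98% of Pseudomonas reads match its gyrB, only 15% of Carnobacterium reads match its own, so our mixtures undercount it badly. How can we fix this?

My best bet is that the primers also amplify parE, the gyrB paralogue. With broad degenerate primers it can supply most Carnobacterium reads, while Pseudomonas yields only gyrB. The products can be similar enough in size to give one clean band.

Search the commonest unmatched sequences against the whole Carnobacterium genome, using blastx for any that fail. The result separates three causes:

1. Hits to parE confirm co-amplification. Add labelled parE references and reanalyse your existing reads. Divide each species' gyrB plus parE reads by all gyrB and parE reads in the sample. Don't halve the Carnobacterium count, since parE tends to amplify at the expense of gyrB.
2. Hits to gyrB indicate a reference or processing problem. Add your strain's sequence, and check orientation, trimming and identity thresholds.
3. Hits elsewhere indicate mispriming, so try annealing 2 to 4 °C higher. If they belong to another organism, restreak and re-extract.

Summing the genes should recover much of the shortfall, but amplification bias can remain. Sequence mixtures at 1:9, 1:1 and 9:1 genome copies in triplicate. If the summed counts are still off, derive a correction factor and test it on an independent mixture. Don't simply scale up from 15%, because competition changes in mixtures.

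If the factor is unstable, redesign the primers against aligned gyrB and parE sequences, placing their 3′ ends where the genes differ. Hotter annealing alone may not help, as parE could be the better match. For just these two organisms, specific qPCR or digital PCR is the simplest fallback.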